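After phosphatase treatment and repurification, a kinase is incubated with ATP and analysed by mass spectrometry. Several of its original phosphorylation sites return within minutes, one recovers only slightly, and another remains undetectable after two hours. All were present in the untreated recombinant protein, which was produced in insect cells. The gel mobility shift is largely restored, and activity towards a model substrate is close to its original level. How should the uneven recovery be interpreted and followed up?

The sites that return quickly are most likely ordinary autophosphorylation sites, while the missing one was probably added by an insect cell kinase or by the kinase itself during folding. The slow site may simply be a poor autophosphorylation substrate. Neither appears necessary for activity towards this substrate, though either could affect regulation or binding. The restored gel shift says little about them, since a few sites can account for most of it.

I would follow up in this order:

1. Confirm the measurement. Run untreated, dephosphorylated and rephosphorylated samples together, following both forms of each peptide by targeted MS. Search for multiply phosphorylated forms and missed cleavages, which can hide a site, and try a second protease if necessary. Estimate the original occupancy too, as a site that began at 2% may matter little.

2. Express a kinase-dead mutant in insect cells, which is the most informative experiment. If the site persists, a host kinase can supply it. If it disappears, it probably depends on the kinase's own activity, provided the mutant folds properly. Finding it on wild-type protein from E. coli, but not on the dead mutant, strongly supports autophosphorylation.

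3. Push the reaction with 1 mM ATP, 10 mM MgCl2 and phosphatase inhibitors, in case of carryover, across a tenfold range of kinase concentration. Faster fractional recovery at higher concentration suggests phosphorylation in trans. Include any known activator or partner, since a site may need a different conformation.

4. Pursue whichever origin is indicated. For a host site, try candidate kinases suggested by the motif, or cell lysate with ATP and phosphatase inhibitors. A site that needs intrinsic activity but never returns on mature protein suggests a folding event, as known for the activation loop tyrosines of DYRKs and GSK3. Test this by cell-free translation with inhibitor added during or after synthesis.

Before calling either site dispensable, compare alanine mutants with wild type for stability and initial rates on a physiological substrate. Use a short assay, because rephosphorylation during the measurement can conceal differences.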